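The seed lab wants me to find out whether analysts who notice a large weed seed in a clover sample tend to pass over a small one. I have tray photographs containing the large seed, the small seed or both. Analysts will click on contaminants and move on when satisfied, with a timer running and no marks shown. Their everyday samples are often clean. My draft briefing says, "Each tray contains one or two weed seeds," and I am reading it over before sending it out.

That sentence has to go. It tells analysts to keep looking until something turns up, but gives them no reason to continue afterwards. Lone seeds would be found more often and pairs would not, exaggerating the deficit I calculate as P(large alone) × P(small alone) − P(both). I will say, "A tray may be clean or contain up to two weed seeds," include clean trays, and accept blank answers. I have no direct evidence for seed analysts, so I will first check that they sometimes leave a tray unmarked before time expires.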